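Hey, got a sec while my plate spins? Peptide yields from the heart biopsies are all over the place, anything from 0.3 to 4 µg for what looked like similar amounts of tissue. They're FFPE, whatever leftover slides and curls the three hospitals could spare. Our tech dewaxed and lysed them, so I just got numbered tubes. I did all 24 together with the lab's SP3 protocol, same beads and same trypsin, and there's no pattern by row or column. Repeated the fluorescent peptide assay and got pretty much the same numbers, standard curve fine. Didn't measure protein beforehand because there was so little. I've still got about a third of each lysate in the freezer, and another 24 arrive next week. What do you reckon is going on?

My money's on the starting material, especially if some leftover slides were H&E stained. Does your protocol add DTT and iodoacetamide before the beads? In H&E lysate that can cut peptide yield as much as fivefold, probably because of eosin. Doing the SP3 protein washes first, then reducing, alkylating and digesting on the beads, should bring it close to unstained levels.

Years of storage can also reduce recovery compared with fresh curls. Thickness hides easily too, since a 4 µm section and a 20 µm curl have the same outline but differ fivefold in tissue. With shared reagents, no plate pattern and a repeatable assay, your bead handling is lower on my list.

Ask your tech for the key to the tube numbers, including hospital, slide or curl, stained or unstained, thickness and age, and plot yield against each. Have a look at the lysates too. A pink or purple tint suggests stain, though a colourless one doesn't exclude it. Eosin also fluoresces, so read any tinted peptides without assay reagent. The loss may differ in heart, so split a few H&E lysates and compare yields from both orders, provided they were frozen before reduction and alkylation.

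Next most likely is uneven extraction from long fixation or leftover wax, which would tend to track hospital or thick curls, respectively. Add another dewaxing round for curls, then heat for 60 to 90 minutes at 95 °C in SDS with Tris at pH 8 to 8.5 and sonicate well. Scarred or fatty biopsies also yield less than solid myocardium, which the histology should reveal.

If the records don't explain it, run a little of three high and three low lysates on a silver-stained gel. Weak lanes in the low group put the problem before SP3, so try reheating and sonicating those with any debris. Similar lanes point to digestion or bead losses, so check that binding reaches at least 50% ethanol in every well. Injecting equal fractions of those six digests will also show whether the assay differences are real.

For next week, ask now for freshly cut, unstained material of one thickness. Where stained slides are all there is, soak off the coverslip and mountant completely, pool extra sections and balance them across your comparison groups. If any are H&E, have your tech lyse without DTT or iodoacetamide, and wash first for the whole batch. Add a common control lysate to each plate.

Don't bin the low ones, as 0.3 µg is enough to run everything at a matched 150 to 200 ng, but check whether the profiles cluster by stain.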